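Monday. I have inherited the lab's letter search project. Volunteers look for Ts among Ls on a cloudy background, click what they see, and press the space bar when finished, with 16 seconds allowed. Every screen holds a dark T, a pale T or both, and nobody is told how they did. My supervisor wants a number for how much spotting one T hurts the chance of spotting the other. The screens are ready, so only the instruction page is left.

My instinct is to write "one or two Ts", but that promises a first find. Anyone empty-handed would keep hunting, while anyone with one T could leave. Lone pale Ts would be caught more often, with little change in finding both. My estimate is P(dark alone) × P(pale alone) − P(both), so it would swell through the baseline alone. Without feedback, I cannot expect that to wear off.

I will write "A screen may hold zero, one or two Ts", let the space bar work without a click, and add some empty screens to keep it honest.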